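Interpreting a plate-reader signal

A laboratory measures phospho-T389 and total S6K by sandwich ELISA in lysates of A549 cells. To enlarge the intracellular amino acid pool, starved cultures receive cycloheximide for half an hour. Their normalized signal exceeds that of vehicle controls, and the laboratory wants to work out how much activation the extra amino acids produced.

Subtracting vehicle and crediting the remainder to amino acids overlooks a second changing input: NPRL2, which helps GATOR1 inhibit mTORC1.

Its abundance follows dN/dt = synthesis − kN. Cycloheximide removes synthesis, giving N/N₀ = exp(−kt) = 2^(−t/half-life). A half-life near 15 minutes leaves a quarter after half an hour. That estimate describes tagged, overexpressed protein, and native NPRL2 may last longer.

One ELISA difference cannot resolve two inputs. Therefore, supply amino acids directly to starved cells without the drug. If cycloheximide is essential, measure NPRL2 over time and check whether amino acids and phosphorylation rise before it declines.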